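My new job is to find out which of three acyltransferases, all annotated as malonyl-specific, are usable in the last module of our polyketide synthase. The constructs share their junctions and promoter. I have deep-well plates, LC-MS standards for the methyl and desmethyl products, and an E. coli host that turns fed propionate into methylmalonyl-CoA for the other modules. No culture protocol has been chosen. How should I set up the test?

Each swap creates a demand for something that the old setup never had to provide. If I overlook a need like that, I'll record "can't" where the truth is "hasn't the materials". I remember that fly larvae flee food containing Erwinia bacteria on nutrient agar but stay put on plain agar, probably because the unfed bacteria make no repellent. The arena makes a real response look absent.

My equivalent of plain agar would be feeding propionate alone. Native malonyl-CoA is scarce, with fatty acid synthesis drawing on it, so even a correctly annotated domain can turn out mostly methyl product. I might reject all three.

I'll therefore fix the supply first. Malonate alone does little, so I'll integrate matC for uptake and matB for activation. With malonate, these can shift the ratio over a hundredfold, though my domains may differ. At OD600 0.6 in rich defined medium, I'll cool to 18 °C, add 0.1 mM IPTG and 20 mM each of propionate and neutralised sodium malonate, and wait six days. Controls will omit the genes, the malonate or both. I'll choose on supplemented desmethyl titres and ratios, and if a ratio hardly moves, I'll verify that malonyl-CoA rose before faulting that enzyme.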